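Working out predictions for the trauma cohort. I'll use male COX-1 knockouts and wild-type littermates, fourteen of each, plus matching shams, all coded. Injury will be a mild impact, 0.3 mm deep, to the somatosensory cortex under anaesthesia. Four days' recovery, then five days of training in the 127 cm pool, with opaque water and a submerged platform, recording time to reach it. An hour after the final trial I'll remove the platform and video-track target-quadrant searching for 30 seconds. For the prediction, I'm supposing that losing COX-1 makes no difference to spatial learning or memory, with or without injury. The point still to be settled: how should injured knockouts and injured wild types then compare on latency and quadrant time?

The water maze measures how well a mouse uses distant cues to locate a hidden platform. Latency depends on both knowing the location and swimming there, while probe quadrant time reflects where the mouse searches and depends much less on speed.

Could the knockouts be slower because they move worse after injury? That would need a genotype-specific motor deficit lasting into days five to nine. COX-1 knockouts have broadly normal movement, the impact is shallow, and both genotypes receive the same injury and four days' recovery. Their reduced platelet aggregation gives little reason to expect a lasting swimming deficit after such a mild impact. The tracking will provide swim speed anyway.

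Injured knockouts and injured wild types should therefore perform alike. Latencies should fall along overlapping curves over the five training days, and target-quadrant times should be similar, above the chance level of 7.5 seconds if the mice have learned. Any deficit relative to shams should be about the same size in both genotypes.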